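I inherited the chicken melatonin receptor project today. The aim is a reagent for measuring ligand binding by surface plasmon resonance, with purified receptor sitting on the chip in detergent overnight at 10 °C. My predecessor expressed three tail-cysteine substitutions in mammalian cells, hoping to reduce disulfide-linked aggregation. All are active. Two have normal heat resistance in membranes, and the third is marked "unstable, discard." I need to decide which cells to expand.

I should keep that third line. The label describes its behavior in a bilayer, and my chip will hold micelles. It could be fine there, while either "normal" mutant could have lost a palmitate that it needs only in detergent. The precedent is just one receptor, so I have to test mine.

I will purify all three and wild type into running buffer with identical ligand and cholesteryl hemisuccinate. Then I will warm them to about 41 °C, adjust until wild type decays measurably, and chill samples over time. Background-corrected G protein activation divided by its initial value will decide the ranking.

Can I assume the unstable mutant marks the palmitoylation site? No, that needs tandem mass spectrometry of wild type and mutants. I will request chymotryptic digests without reduction or alkylation, to spare the thioester, and search for cysteine plus 238.23 Da. No signal would leave the question open.

I will preserve any mapped site and the N-terminal glycans, then confirm overnight survival at 10 °C before expanding cells.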